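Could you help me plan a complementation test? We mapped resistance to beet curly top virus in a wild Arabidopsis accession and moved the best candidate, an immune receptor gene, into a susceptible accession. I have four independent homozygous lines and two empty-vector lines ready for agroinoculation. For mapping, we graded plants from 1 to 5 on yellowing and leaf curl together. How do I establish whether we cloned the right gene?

Most people would reuse the mapping grades and look for plants as healthy as the donor. But one gene can cut viral DNA tenfold or more and suppress yellowing while barely changing curl. Curl then sets the grade, and you reject a working gene.

Give yellowing and curl their own scores, from 1 (absent) to 5 (severe throughout), and never sum them or take the worse one. Score about ten plants per line, blind and against mocks of that line, around days 10, 14 and 28. Compare each line with the empty-vector controls using a Mann–Whitney test per symptom, corrected for multiple comparisons. Run qPCR on young leaves and divide control load by line load to get the fold reduction.

The gene confers resistance if independent lines reproducibly carry less virus and improve in at least one symptom. Report whatever persists as incomplete protection. Evidence for this split is narrow, so let your data show which symptom responds, then name it before repeating. Use bombardment for confirmation, since a receptor might simply obstruct Agrobacterium.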